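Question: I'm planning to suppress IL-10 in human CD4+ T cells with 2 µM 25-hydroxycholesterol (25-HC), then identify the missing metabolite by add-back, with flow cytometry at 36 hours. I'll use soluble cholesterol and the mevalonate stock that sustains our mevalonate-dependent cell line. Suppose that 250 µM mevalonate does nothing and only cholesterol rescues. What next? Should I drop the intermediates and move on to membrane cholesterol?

Best answer: Most people would blame the mevalonate, but a stock that keeps a dependent line growing is active.

Think instead about the add-back that succeeds. Rescue identifies a missing substance only if the blockade is still standing. Anything that dismantles it will also rescue, whichever product the cells need.

In your cultures, mevalonate can fail because 25-HC also represses enzymes below it. Cholesterol, meanwhile, restores SREBP-2 target transcripts in these cells, by an unknown mechanism. Together, those results could send you after membranes when an intermediate is responsible.

So find out whether repression survives your rescue before calling cholesterol limiting. For each donor, compare vehicle, 25-HC, cholesterol and both by qPCR for LDLR, HMGCS1, FDFT1 and DHCR7. Low transcripts with restored IL-10 would favour bypass. Then block the pathway another way, titrating atorvastatin around 5 µM with and without 250 µM mevalonate. A statin effect that mevalonate reverses would support a need for pathway activity. If the four genes rebound with cholesterol, its rescue gives you no grounds for dropping the intermediates.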